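A bromine atom can vanish from an electron-rich aromatic ring, or be replaced by chlorine, during a hydrochloric acid treatment meant only to remove a protecting group. Probably the acid reverses the bromination, and chloride then supplies a chlorinating agent.

Similarly, heating amino acid derivatives with excess base to link them can turn pure starting materials into mixed stereoisomers, probably because the base also removes and returns protons at their stereocentres. In both cases, conditions chosen for one change reach another susceptible site, and one compound becomes several.

Exercise.

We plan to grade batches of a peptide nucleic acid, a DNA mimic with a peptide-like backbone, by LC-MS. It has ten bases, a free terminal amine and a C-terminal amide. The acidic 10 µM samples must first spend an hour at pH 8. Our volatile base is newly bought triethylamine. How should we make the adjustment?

Solution. Triethylamine occupies the position of the acid or hot base, and the terminal amine is the susceptible site. Any reaction between them would lower the apparent purity and send us hunting for a fault in the synthesis. Unlike those cases, the trouble here comes from a contaminant, so gentler conditions are no guarantee, but trapping the contaminant should help.

Trialkylamines, even new or distilled, can contain their corresponding aldehydes. These condense with peptide N-termini, adding 12 Da with trimethylamine, 26 with triethylamine and 40 with tripropylamine. Our mimic has a similar amine, so suspect the same reaction, with an unknown yield.

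Prepare 100 mM triethylamine containing 8 mM n-propylamine, leave it for 20 minutes at room temperature, and then use it to adjust the pH. For the first batch, also run a portion with untreated base and one with none. If the suspicion is right, a peak at +26.016 Da should appear with untreated base alone.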